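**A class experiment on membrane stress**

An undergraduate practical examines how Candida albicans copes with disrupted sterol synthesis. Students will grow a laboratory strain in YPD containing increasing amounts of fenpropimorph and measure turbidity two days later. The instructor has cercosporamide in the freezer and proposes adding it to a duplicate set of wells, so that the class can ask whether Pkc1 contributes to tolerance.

The proposal is sound. Inhibitors must be matched to individual drugs, even within one pathway. With terbinafine, cercosporamide can hide a real Pkc1 contribution and reportedly rescues hypersensitive mutants, so staurosporine is used instead. This class is using fenpropimorph, which cercosporamide does enhance, and can therefore benefit from the more selective compound.

Choose the highest cercosporamide dose that leaves about 90% of normal growth. Have students subtract blanks, express each series relative to its own fenpropimorph-free wells, and compare the concentrations needed for 80% inhibition. A decrease points toward a role for Pkc1.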